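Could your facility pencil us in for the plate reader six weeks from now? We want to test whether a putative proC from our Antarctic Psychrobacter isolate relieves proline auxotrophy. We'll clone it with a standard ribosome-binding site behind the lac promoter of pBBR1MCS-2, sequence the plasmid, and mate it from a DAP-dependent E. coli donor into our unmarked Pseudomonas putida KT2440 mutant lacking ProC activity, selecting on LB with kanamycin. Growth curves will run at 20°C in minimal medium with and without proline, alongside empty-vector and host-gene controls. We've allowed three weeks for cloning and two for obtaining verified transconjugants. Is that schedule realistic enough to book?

Selection on LB with kanamycin has to remove the donor while keeping an auxotrophic recipient alive. LB lacks the DAP that the donor needs and supplies proline, both free and in peptides, so transconjugants should grow whether or not the Psychrobacter gene works. There is therefore little pressure for suppressors during construction. The mutant is unmarked, so no existing kanamycin resistance will undermine selection, and pBBR1MCS-2 is mobilizable and replicates in KT2440.

The lac promoter should be active without inducer in P. putida, which lacks LacI. It may also drive expression during cloning in E. coli, but a routine biosynthetic reductase on a modest-copy plasmid is unlikely to be toxic. Warm incubations during cloning and mating could inactivate a cold-adapted enzyme, yet nothing depends on its activity at those stages. The actual test runs at 20°C, which is reasonable for both a Psychrobacter protein and the host.

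In the growth curves, proline carried over from LB could allow a little initial growth, but the empty-vector strain would show the same background. Added proline also serves P. putida as a carbon and nitrogen source, so supplemented cultures may grow differently for reasons beyond rescue. That does not affect the decisive comparison between candidate and empty vector without proline, and the host-gene control shows what successful complementation looks like under the same conditions.

Three weeks is enough for a single small insert, including sequencing and probably a second attempt. Mating, selection, restreaking and verification take about a week, so two weeks leaves room for a repeat there too. The sixth week remains for precultures and ordinary slippage. The schedule is realistic, so book the plate reader as planned.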